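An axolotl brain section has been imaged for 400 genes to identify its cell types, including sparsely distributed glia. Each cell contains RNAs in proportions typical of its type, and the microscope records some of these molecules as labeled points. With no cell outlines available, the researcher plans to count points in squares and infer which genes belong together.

A quick analysis of cell-sized squares could mistake single genes for cell types. Suppose a gene's count is Poisson with mean ps, where s is the amount of a cell type present and p is its detected expression. Shared variation contributes p²Var(s), while gene-specific noise contributes pE(s). Their ratio, pVar(s)/E(s), shrinks when squares capture only fragments. This probably explains why independent component analysis then isolates genes. Larger squares capture whole cells, whose signals add and remain separable. So start near 40 µm, sweep 10 to 90 µm, count genes with standardized loadings of |z| ≥ 3 per component, and stay above the width where one-gene components proliferate.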